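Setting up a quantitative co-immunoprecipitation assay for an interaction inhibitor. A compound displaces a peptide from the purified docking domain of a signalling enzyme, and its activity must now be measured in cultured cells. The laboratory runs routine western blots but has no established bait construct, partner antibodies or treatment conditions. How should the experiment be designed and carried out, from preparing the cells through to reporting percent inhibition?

I would immunoprecipitate FLAG-tagged full-length enzyme and measure an endogenous partner by fluorescent western blot. Choose a partner known to depend on the docking domain, and test antibodies against two or three candidates on lysate first. Make a docking-site mutant too, since it defines complete inhibition. Establish a clear difference between wild type and mutant before testing compound.

- Seed HEK293T cells in 10 cm dishes and transfect at about 70% confluence with 1 to 3 µg bait plasmid. Keep expression modest, and split one transfected pool across treatments so that it is equal. Include mutant and empty vector controls.
- After 24 to 48 hours, stimulate or synchronise if binding requires it. Pilot one, two and four hours of treatment, then use six to eight concentrations spanning roughly 0.1 to 50 µM, with matched DMSO at 0.5% or less. Check viability and include an inactive analogue if available.
- Collect attached and floating cells. Lyse on ice in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors. Clear, assay protein and save 2 to 5% as input.
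- Incubate 0.5 to 1 mg with 20 µl anti-FLAG magnetic bead slurry for one to two hours at 4°C. Wash three times quickly and elute in sample buffer.
- Detect bait and partner on the same membrane, confirming linearity with a dilution series.

Reversible inhibitors wash out, so keep compound in the lysis and wash buffers. Also add it to one untreated sample only at lysis. If that inhibits equally, you cannot claim disruption happened inside cells, and NanoBRET is the better test.

Calculate R as background-corrected partner divided by bait. Percent inhibition is 100 × (R vehicle − R treated)/(R vehicle − R mutant). Report the mean and SD of three independent experiments, show inputs, and fit an IC50 only if the curve plateaus. If the endogenous partner is too faint, co-express an HA-tagged version.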